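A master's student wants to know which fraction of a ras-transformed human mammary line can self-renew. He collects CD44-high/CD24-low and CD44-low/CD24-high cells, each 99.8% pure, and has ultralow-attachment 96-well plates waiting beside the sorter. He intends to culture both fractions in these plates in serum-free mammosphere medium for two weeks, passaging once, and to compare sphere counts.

Question 1. When does mammosphere medium undermine a comparison of these fractions?

It causes trouble when they are expanded on adherent plastic for a later assay. Attached stem-like cells give rise to epithelial CD44-low/CD24-high cells within about two weeks, and the sorted non-stem fraction does not survive. Such expansion calls for DMEM:F12 with 10% serum, EGF, insulin and hydrocortisone, in which both phenotypes can last approximately a month.

Question 2. Does the student need to change his medium?

He does not. His cells go straight into ultralow-attachment wells, so they never grow attached. Their ability to survive and form spheres in suspension is the very thing he is measuring. Poor growth of the non-stem fraction would be part of his answer, and mammosphere medium is the normal choice.

Question 3. How should he carry out and interpret the assay?

He should first count viable cells in both fractions, so that damage from sorting is not mistaken for a biological difference. He then seeds 5,000 live cells per well in mammosphere medium, with replicate wells for each fraction. On day seven, he photographs the wells and counts spheres using one size threshold chosen beforehand. Next, he collects the material, dissociates it into single cells and reseeds it in fresh ultralow-attachment wells, matching viable density where recovery allows. After another seven days, he counts again.

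Spheres that form again support self-renewal and are expected from the stem-like fraction. The non-stem fraction should give only tiny aggregates. This would not show that every cell in a sphere has stayed stem-like, or that the medium stabilises that state. Laboratories report mixed results on how these fractions behave, so he should confirm the pattern in his line with an independent sort.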